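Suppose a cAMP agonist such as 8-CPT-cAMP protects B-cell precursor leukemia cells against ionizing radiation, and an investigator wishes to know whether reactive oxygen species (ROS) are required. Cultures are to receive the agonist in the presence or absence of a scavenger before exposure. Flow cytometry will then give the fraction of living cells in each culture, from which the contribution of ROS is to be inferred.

This design requires that the scavenger and agonist be harmless together. The customary scavenger, N-acetylcysteine (NAC), fails that requirement with 8-CPT-cAMP. The pair causes heavy apoptosis in REH, NALM-6, 697 and primary patient cells, even without DNA damage. In an irradiated culture, this death resembles lost protection, and a scavenger-only control gives no warning of it.

First, choose a compatible pair. For REH cells given 100 μM 8-CPT-cAMP, use 100 μM ascorbate, which causes no extra killing. Where compatibility is unknown, give unirradiated cells vehicle, agonist, scavenger or both, at working doses and matched pH. Measure propidium iodide uptake at 24 hours, and change one component if the combination adds death.

Second, treat the cultures. A workable REH schedule starts with 4 × 10⁵ cells/mL and one hour of ascorbate. Add the agonist, wait 45 minutes, and deliver 10 Gy. Include all four treatments, each with an unirradiated counterpart.

Third, verify the scavenging. Ascorbate lowers ROS induced by peroxide, but its effect on ROS from this treatment is not established. Measure CellROX Green fluorescence two hours after irradiation, using 25–50 μM hydrogen peroxide for 30 minutes as the positive control.

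Fourth, measure viability at 24 hours and calculate, for each treatment:

Radiation-specific killing = 1 − (irradiated viability / matched unirradiated viability).

Then calculate, separately with and without scavenger:

Protection = 1 − (killing with agonist / killing without agonist).

Finally, read the two measurements together. If ROS have not fallen, repeat the experiment with another compatible scavenger. If ROS fall while protection persists, take that as evidence against dependence. If both fall, the result supports dependence, and the next step is to confirm it with a second scavenger.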